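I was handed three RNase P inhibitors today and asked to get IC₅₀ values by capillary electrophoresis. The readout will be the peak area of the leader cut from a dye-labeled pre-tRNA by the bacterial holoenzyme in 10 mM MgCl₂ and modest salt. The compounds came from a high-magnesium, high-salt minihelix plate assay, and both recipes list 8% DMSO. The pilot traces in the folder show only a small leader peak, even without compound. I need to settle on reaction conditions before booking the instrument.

Traces like these can arise when the screening solvent follows the enzyme into a less forgiving reaction. Minihelix cleavage in high salt can survive 30% DMSO, but pre-tRNA-like cleavage in low salt may falter above roughly 2%, whatever the detector. Injecting more sample would only disguise that. I'll first measure initial rates from 0 to 10% DMSO in this exact mixture and divide each by the solvent-free rate. If 8% falls well below one, I'll make stronger stocks or dissolve fresh solid in PEG 200, checking solubility and PEG tolerance before running curves.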